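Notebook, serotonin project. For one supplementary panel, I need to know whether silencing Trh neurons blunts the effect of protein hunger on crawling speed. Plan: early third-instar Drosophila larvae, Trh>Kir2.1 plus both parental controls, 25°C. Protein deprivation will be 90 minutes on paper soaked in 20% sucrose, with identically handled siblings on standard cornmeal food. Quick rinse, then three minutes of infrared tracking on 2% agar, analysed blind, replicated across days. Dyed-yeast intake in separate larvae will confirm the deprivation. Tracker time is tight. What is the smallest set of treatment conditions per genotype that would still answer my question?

Blunting is a difference between two responses, so each genotype needs at least a fed and a deprived group. Both parental controls have to stay, since either insertion could affect locomotion. That makes six groups, provided the contrast within each genotype really reflects protein hunger.

Is ninety minutes enough? Early third instars feed almost continuously, and the dyed yeast will tell me whether their appetite has shifted, so I don't need a time course. Could silencing slow the larvae enough to mimic blunting? A slower animal might show a smaller absolute change with the same proportional response. The fed groups already supply those baselines, though, and analysing log speed handles the scaling without extra tracking. The rinse and transfer to agar may arouse the larvae, but every group gets both.

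What I can't dismiss is everything else that changes between cornmeal and sucrose paper. Twenty percent sucrose is nearly 0.6 molar, well above haemolymph osmolarity, and the larvae also lose a soft substrate they can dig into. Water loss, sugar load or ninety minutes of surface crawling could each alter speed, and serotonin could plausibly modulate those responses. I could get a convincing interaction that has nothing to do with protein. Increased yeast intake would show that the larvae were hungry, without showing that hunger changed their speed.

Adding a third arm would address this, but replacing the cornmeal arm does it more cheaply. If the fed siblings sit on the same sucrose paper with casein mixed in, sugar and substrate match, and intact protein adds little osmotic load. The risk is that they eat too little to remain sated, so I'll first compare them with cornmeal siblings in the dye assay, which costs no tracker time.

I'll track two conditions per genotype, sucrose paper with and without protein, and test the genotype by diet interaction against each parent. I'm fairly confident those six groups are enough for this panel.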